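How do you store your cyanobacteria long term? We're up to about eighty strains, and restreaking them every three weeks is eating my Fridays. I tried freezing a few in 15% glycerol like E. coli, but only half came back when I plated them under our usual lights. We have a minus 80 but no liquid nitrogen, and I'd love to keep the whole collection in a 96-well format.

Your minus 80 is fine, but switch to 5% DMSO and recover in dim light. Glycerol protects many cyanobacteria poorly, and normal lighting can kill freshly thawed cells.

Concentrate healthy late-log cultures tenfold in fresh medium with DMSO, dispense 150 µL aliquots and freeze in a foam box. Use racked 96-format screw-cap tubes so you can retrieve one strain without thawing the rest, and keep a duplicate in another freezer.

Thaw quickly, wash into fresh medium and leave dark overnight, then give them a few days at 5 to 10 µmol photons/m²/s before normal light.

Keep restreaking each strain until it passes a test thaw. Try 5% methanol for failures, and keep any holdouts on dimly lit slants, transferring every two to three months.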